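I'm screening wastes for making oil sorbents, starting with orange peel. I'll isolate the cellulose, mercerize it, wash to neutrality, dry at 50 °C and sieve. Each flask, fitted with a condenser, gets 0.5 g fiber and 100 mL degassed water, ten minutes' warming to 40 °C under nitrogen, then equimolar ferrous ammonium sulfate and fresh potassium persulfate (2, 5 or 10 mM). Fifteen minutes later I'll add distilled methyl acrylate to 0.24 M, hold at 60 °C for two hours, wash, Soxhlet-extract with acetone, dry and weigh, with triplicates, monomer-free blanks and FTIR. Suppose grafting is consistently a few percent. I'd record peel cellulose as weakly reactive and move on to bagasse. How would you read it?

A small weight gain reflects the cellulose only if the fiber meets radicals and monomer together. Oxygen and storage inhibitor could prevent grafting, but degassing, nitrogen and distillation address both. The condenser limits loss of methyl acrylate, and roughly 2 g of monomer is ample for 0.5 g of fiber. Acetone removes homopolymer while leaving true grafts, so the workup should not hide a good yield. That leaves the question of whether the reagents can get inside the fiber.

Mercerization swells cellulose, but this fiber is then dried. As water leaves, even at 50 °C, pores collapse and neighboring fibrils hydrogen-bond to each other. Water can be slow to reopen that structure, and the plan allows only ten minutes before the initiator goes in. Radicals are too short-lived to wait for swelling, so grafting could be confined to the outside of each particle. Every replicate and initiator level would share that limit, and neither blanks nor FTIR would distinguish closed fiber from unreactive fiber. Dried bagasse could fail in the same way.

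A few percent should therefore not be recorded as weak reactivity. Stir each 0.5 g portion in its 100 mL of water for about 24 hours at room temperature, then graft in that water as planned, alongside unsoaked portions. A large rise would show that access was the limit. Judge the peel only after that comparison.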